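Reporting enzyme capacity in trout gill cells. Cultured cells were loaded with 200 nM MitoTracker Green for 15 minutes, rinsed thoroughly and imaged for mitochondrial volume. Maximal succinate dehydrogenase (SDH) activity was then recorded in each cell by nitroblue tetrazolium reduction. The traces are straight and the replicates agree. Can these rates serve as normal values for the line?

Treat them as probable underestimates. This loading can depress SDH activity despite rinsing or an artificial electron carrier, and straight traces do not exclude that. The evidence is limited and comes from human cells, so assay unstained sister cultures to find your native rate and bias. No general correction factor is established.

For paired measurements, substitute matrix-targeted GFP, confirming that your trout cells express it and match unlabelled cells in activity. Keep to one label, because GFP gives higher volume densities. If expression fails, stain and assay separate dishes, and report population averages.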